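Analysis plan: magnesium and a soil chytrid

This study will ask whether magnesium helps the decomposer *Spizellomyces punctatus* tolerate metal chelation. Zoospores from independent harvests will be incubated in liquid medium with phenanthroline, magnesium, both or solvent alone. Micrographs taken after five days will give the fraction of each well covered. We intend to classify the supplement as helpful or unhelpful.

Classification will await regrowth, because exposure readings can miss a benefit. In one *Batrachochytrium salamandrivorans* strain, magnesium's benefit against 20 µM phenanthroline appears only afterwards, as partial recovery in plain medium. This depends on dose and organism, so we will check our species at 4, 20 and 100 µM.

After day-5 imaging, all wells will be changed identically to plain medium. On day 9 we will compare combined with chelator-only wells. Equal regrowth will prompt more chelator, and none will prompt less. We will report a late advantage as improved recovery, and a persistent tie as no detectable benefit under these conditions.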